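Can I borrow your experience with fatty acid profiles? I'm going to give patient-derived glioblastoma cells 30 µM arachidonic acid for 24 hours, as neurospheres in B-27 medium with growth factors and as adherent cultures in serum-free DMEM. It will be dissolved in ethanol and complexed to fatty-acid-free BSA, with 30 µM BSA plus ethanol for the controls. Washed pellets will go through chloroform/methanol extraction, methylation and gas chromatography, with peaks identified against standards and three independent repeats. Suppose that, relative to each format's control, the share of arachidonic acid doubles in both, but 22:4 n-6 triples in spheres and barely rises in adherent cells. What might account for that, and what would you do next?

I start from what the chromatogram measures, which is each fatty acid's share of the recovered total. Since 22:4 n-6 is the two-carbon elongation product of arachidonic acid, its level reflects synthesis minus further conversion, oxidation and export. Without elongation, I would expect arachidonic acid to rise while 22:4 stayed flat, much as in the adherent cells. Fatty acid carried over on the pellet could inflate the precursor peak, but could not triple the product.

Could albumin create the difference by adding or removing fatty acids? It is fatty-acid-free, so it supplies very little, and it is present in each format's control. It can draw some fatty acid from cells, but would have to strip about two thirds of the 22:4 selectively from control spheres to mimic this result. That is implausible for a fatty acid held mostly in phospholipids, especially as B-27 already contains albumin.

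The media concern me more. Spheres receive insulin, growth factors, antioxidants and essential fatty acids that plain DMEM lacks. Growth signalling can increase lipid synthesis and elongation, while antioxidants protect polyunsaturated products. These effects could be large enough to explain the whole contrast, although the doubling of arachidonic acid argues against wholesale peroxidation or failed uptake in adherent cells. I would also check the starting shares, since a small baseline triples easily.

My likeliest reading is that cells under sphere conditions elongate more arachidonic acid to adrenic acid, probably through ELOVL5 or ELOVL2, without yet attributing this to sphere architecture or stemness. Next I would grow adherent cells on laminin in the complete sphere medium and follow labelled arachidonic acid into 22:4 and 22:5 n-6 by GC-MS, using an internal standard for absolute amounts. Measuring both elongases, then knocking down the leading candidate, would test which enzyme is responsible.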